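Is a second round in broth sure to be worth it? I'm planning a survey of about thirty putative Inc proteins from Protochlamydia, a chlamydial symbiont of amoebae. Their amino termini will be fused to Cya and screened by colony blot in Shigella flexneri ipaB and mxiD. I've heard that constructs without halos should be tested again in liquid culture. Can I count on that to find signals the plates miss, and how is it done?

Yes. For amino-terminal fusions of putative chlamydial Incs in Shigella, most constructs without a halo show secretion in liquid. In a set rich in signals, stopping at colonies can be expected to cost you over a third of your positives.

Build each fusion with about 30 upstream nucleotides and the first 20 to 40 codons. Put it into the constitutively secreting ipaB strain, SF620, and the secretion-deficient mxiD strain, SF401. Grow colonies overnight in contact with PVDF and probe for Cya. A halo confined to ipaB settles that construct as positive.

Next comes the step that matters most: take every halo-negative construct into liquid, in both strains. Harvest during exponential growth, separate pellet from supernatant, and concentrate the supernatant 25-fold relative to the pellet. Immunoblot both for Cya. For each construct, reprobe for cAMP receptor protein, which stays in the pellet if the cells are intact, and IpaD, which reaches the ipaB supernatant if secretion is working.

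There is no established cutoff, but reading the supernatant band against expression is workable. If a band is weak, rerun that fusion in liquid beside a known substrate and a cytosolic fusion expressed at a similar level. Call it positive if its ipaB-only release clearly exceeds the cytosolic control. Otherwise call it negative, unless the known substrate failed too, in which case repeat the run. If you can't make that comparison, judge the band against its own pellet.

Leave a candidate unresolved and repeat it when expression or a control fails, or when mxiD also releases it. Among the rest, write "no signal detected" for an empty supernatant, release matching the cytosolic control, or a mere trace despite very high expression. Where a clear share gets out of ipaB alone, add the candidate to your halo positives and report it as carrying a signal recognized by Shigella.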